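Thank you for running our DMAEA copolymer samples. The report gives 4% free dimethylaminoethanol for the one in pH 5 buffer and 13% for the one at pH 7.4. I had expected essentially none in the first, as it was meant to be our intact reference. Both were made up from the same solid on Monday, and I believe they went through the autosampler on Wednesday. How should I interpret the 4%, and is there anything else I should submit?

The 4% is most likely real hydrolysis, much of it from the two days in solution. These side chains hydrolyse fastest in the first day or so, when pH 5 slows them only severalfold relative to pH 7.4, far less than the drop in hydroxide would suggest. A few percent in two days at room temperature is therefore expected. Some free amino alcohol may also have been in the solid, from damp storage or purification, and these two results can't separate those contributions.

I'd treat it as a sample aged for two days at pH 5. Don't subtract it as a blank, since the solid could have started anywhere from zero to about 4%. The pH 7.4 sample has clearly hydrolysed further, but its 13% also reflects the time up to injection.

Please submit about 10 mg of the same solid, dry and tightly sealed, and ask for it to be dissolved in cold, dilute acid at about pH 3 and run immediately. That is your proper reference. A result near zero puts the loss in solution, while one near 4% means the solid already contained it and may need repurifying. Include a little of each buffer to exclude background interference, and mention any residual monomer, which also releases dimethylaminoethanol.

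For future time points, acidify aliquots to about pH 3, freeze them, and arrange a slot so they are thawed just before analysis. Make the reference fresh from solid each time.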